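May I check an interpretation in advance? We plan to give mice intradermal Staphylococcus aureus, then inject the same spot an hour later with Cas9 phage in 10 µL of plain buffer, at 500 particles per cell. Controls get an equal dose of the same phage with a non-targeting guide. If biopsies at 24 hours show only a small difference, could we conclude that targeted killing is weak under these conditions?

Many would worry about ordinary phage lysis confusing the result, but your matched control accounts for that.

What catches my eye is a tiny aqueous dose carrying genes that need hours to act. If the recipient cells dry out first, a sound construct can look feeble. On the skin surface, buffer disappears in a quarter of an hour and killing can be undetectable, probably because Cas9 expression needs water. Surface doses therefore belong in hydrogel.

Your bacteria, however, are inside the dermis, which stays moist whatever becomes of the buffer, and injected Cas9 phage can kill well there. Evaporation couldn't explain a poor result.

So yes, provided that the confidence interval excludes a large effect, you could conclude that this construct adds little killing at that dose and time. Inject in buffer, and report the difference in mean log₁₀ counts.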